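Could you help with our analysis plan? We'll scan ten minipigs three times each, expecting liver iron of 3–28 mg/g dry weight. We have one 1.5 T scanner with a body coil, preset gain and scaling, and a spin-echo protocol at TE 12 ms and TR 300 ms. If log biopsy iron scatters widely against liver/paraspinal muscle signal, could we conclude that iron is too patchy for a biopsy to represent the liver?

The usual first worry is that iron will darken the liver to the noise floor, but your range is far below that limit at TE 12 ms.

Look instead at your predictor, which combines two measurements. A quotient can't tell you which of them changed. Zebrafish gene editors see this when exact edits become a larger proportion of all edits mainly because there are fewer botched ones.

For you, two identical livers will get different values whenever the neighbouring muscle differs. Brighter muscle makes iron read high, and darker muscle makes it read low. You could end up attributing to patchy iron a scatter that arose outside the liver.

On one scanner with preset gain there is little scaling to cancel, and muscle can add more variation than it removes, particularly at short TR and below about 34 mg/g. Its long T1 may leave its signal weak and variable, though that is untested. The ratio comes out ahead only at TR 1200 ms, and narrowly.

So take mean signal S from about 10 × 10 mm of homogeneous liver on a central slice. Fit ln(iron) = a + b × S, with animal as a random effect. Compare it with the ratio by leaving out whole pigs, and stay with liver alone unless muscle reduces the error.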